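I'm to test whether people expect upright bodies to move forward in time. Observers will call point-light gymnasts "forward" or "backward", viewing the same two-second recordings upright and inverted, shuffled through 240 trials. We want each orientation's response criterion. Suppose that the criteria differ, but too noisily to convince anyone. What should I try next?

Unequal recording quality is the obvious worry, but both orientations use the same recordings.

Before adding observers, I notice that I'm asking whether a display is normal in one respect while making it glaringly abnormal in another. People in that position may partly report the wrong abnormality, and may lose time whenever the irrelevant one changes.

Here, upright could suggest "forward" and inverted "backward". A larger sample might just sharpen a gap made by my trial order, which I'd mistake for an expectation about bodies.

With talking faces, interleaving orientations can itself produce criterion and reaction-time differences, probably through such leakage and switching costs. On limited evidence, blocking leaves neither detectable, while the upright sensitivity advantage remains. For gymnasts this is only a suspicion, so the next run should test it.

I'll randomly assign new observers to the shuffled version or a blocked one, with 240 trials each. The blocked group will change orientation only at a break, half starting upright, with equal numbers of forward and backward clips randomized within blocks. Then I'll test the design-by-orientation interaction on criterion. If shuffling creates the gap, blocking should shrink it.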